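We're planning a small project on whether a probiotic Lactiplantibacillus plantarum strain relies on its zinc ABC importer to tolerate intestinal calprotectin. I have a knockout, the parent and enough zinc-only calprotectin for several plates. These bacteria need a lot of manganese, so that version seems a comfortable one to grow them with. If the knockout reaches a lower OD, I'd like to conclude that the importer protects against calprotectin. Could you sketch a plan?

Get wild-type protein before you start. Withholding manganese is part of what native calprotectin does, and removing that activity gives your cells a different metal environment. Such a change can alter even a zinc importer's phenotype: Staphylococcus aureus Newman lacking AdcA is outgrown by its parent with zinc-only calprotectin, but shows no detectable disadvantage with the native protein, where both sites bind zinc. This is known for Newman at 480 µg/ml in buffered, diluted tryptic soy broth, and may or may not extend to your organism.

Begin with knockout and parent over a range of wild-type concentrations, scaling each OD to the same strain grown without protein. Should there be a second zinc uptake route, add a double knockout so that a backup role isn't missed.

Next, if you want your existing stock to stand in, choose one partly inhibitory concentration and test both proteins at it, with both strains on the same plate. A knockout-to-parent ratio that shifts with the protein tells you they aren't interchangeable.

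Present the zinc-only results separately, and let the wild-type series decide whether you claim protection.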